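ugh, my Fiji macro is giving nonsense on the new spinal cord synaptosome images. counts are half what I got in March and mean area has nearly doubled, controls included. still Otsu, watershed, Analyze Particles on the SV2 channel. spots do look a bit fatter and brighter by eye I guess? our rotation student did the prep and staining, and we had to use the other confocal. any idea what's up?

My bet is the other confocal: a wider pinhole, lower NA or saturation makes spots fatter and merges neighbors. Clumping in the new prep is a close second, since it also gives fewer, bigger, brighter objects.

The quickest test is to image the new slide on the original scope with the March settings, or a well preserved March slide on the new one. See whether the problem follows the scope or the slide.

- If it follows the scope, compare metadata. Match objective NA, pixel size and projection method, use 1 Airy unit and avoid saturation. Check calibration in Fiji's Image Properties, rescale any filters specified in pixels, and compare counts per µm². A 1.4 times higher zoom alone would halve counts per field and double areas in pixels.
- If it follows the slide, look for lumpy spots with several peaks. Ask the student about resuspension, extra spins, delays, fixation and plating density. Replating more dilute fixes crowding, but not clumps. Formaldehyde clumps synaptosomes in suspension, so if they fixed that way, try the crosslinker EGS next time (2 to 2.5 mM in PBS for ten minutes), quench with 50 mM glycine and let them attach to polylysine glass. Uniformly brighter singles suggest checking the antibody dilution.
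- If the raw images are comparable, overlay the masks. Otsu shifts with the histogram, and binary watershed cannot split blobs without a waist. Try Find Maxima with segmented particle output, combined with your threshold mask.

Calibration and segmentation are fixable in the existing files, but saturation needs reimaging. Don't tune the macro just to recover March's numbers.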